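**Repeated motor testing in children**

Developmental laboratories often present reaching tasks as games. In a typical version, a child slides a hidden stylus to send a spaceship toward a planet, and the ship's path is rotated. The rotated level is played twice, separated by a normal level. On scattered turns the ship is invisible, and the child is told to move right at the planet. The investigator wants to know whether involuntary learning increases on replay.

Scattered turns demand sudden switching, and any strategy that slips through is scored as involuntary learning. Since players aim more at the start of a replay, an apparent increase can conceal unchanged or reduced adaptation.

Instead, fix the ship's path 15° off target, explain that it cannot be steered, and have children reach straight throughout. Confirm each level with a block of invisible-ship reaches. Between levels, reverse the offset until reaches return to baseline, then restore true feedback. This washout itself reduces subsequent adaptation, so judge any decrease against first-time players given matching true-feedback practice.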